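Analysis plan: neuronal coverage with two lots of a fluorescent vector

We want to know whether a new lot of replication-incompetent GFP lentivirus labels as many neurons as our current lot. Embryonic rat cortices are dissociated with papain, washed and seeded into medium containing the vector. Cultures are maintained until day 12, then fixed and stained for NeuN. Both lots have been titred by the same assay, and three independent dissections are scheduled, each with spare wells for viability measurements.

Access to neurons becomes a concern when vector is added to established cultures, which have had time to build a hyaluronan-rich matrix. Adding hyaluronidase can help in that setting. Here, the vector meets freshly dissociated cells at seeding, before that matrix has formed, and day 12 is only the time of readout. We will therefore use ordinary transduction with vector alone.

1. Within each dissection, we will randomly assign sister wells to the current lot, the new lot or no vector, keeping cell density and medium volume constant.
2. Both lots will be tested at the same low, middle and high multiplicities of infection, since a saturating dose could conceal a difference. Vector volume equals the number of cells multiplied by the multiplicity, divided by the titre in transducing units per unit volume.
3. Cells will be seeded into the vector-containing medium without Polybrene, which can harm neurons. All wells will then follow the same routine feeding schedule.
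4. Spare wells will be stained with propidium iodide and Hoechst on days 3 and 7. Death will be expressed as the share of nuclei that take up propidium iodide.
5. After fixation on day 12, we will image preselected positions using identical settings. The no-vector wells will define the GFP threshold, and the scorer will be blind to lot.
6. Coverage will be the percentage of NeuN-positive cells that express GFP, which keeps glia out of the denominator. We will also record neurons per field to reveal any cell loss.
7. Fields will be averaged within wells, and wells within each condition and dissection. At each dose, we will report the paired difference between lots with its confidence interval, treating the dissection as the replicate.

We will set an acceptable shortfall before unblinding and adopt the new lot if the interval excludes a larger loss and survival is comparable. Three dissections give limited precision, so a wide interval will be reported as inconclusive.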